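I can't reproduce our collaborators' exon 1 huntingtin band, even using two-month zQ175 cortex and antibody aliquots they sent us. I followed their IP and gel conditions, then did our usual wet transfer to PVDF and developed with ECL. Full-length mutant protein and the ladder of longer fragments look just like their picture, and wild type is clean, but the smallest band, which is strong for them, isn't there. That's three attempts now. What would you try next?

I'd try nitrocellulose next, ideally the exact membrane your collaborators use. PVDF can lose exon 1 huntingtin while full-length protein and longer fragments stay visible. Transfer and detection are where you departed from their method, and your other bands suggest the tissue, IP and antibodies are working.

This loss may not happen in every setup, so check it in yours. Split one IP eluate across duplicate lanes, with wild-type controls, and transfer one set to your PVDF and the other to 0.2 µm nitrocellulose. Put a second nitrocellulose sheet behind each and probe them all together.

- If the band appears on the front nitrocellulose but not the PVDF, the membrane is the problem and you can simply switch.
- If it appears on both backing sheets, it is passing through. Shorten the transfer or lower the voltage, omit SDS and use 20% methanol. Full-length huntingtin may then transfer less well, so you may need separate conditions for the two.
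- If it appears nowhere, copy their transfer, blocking and detection exactly. Ask for the apparatus, buffer, time, blocker and imaging method, since these details often get left out of a shared protocol. Try a longer exposure too, though sensitivity alone is less likely when your other bands match theirs.

Keep the membrane uncut and locate the band using their image and the same markers. The expanded polyglutamine tract makes exon 1 run far above its calculated mass, often as a broad band. Its position depends strongly on repeat length and gel system, so include lysate from an exon 1 transgenic mouse with a similar repeat if you can.

Should it still be missing, look at sample handling, because soluble exon 1 aggregates more readily than the longer fragments. Do the IP straight from freshly made, cold lysate, run the eluate the same day, and transfer the stacking gel to check for trapped material with mEM48, which detects both soluble and aggregated forms. After that, swap eluates with your collaborators. Their eluate on your blot, and yours on theirs, will show whether you're losing the band before or after loading the gel.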